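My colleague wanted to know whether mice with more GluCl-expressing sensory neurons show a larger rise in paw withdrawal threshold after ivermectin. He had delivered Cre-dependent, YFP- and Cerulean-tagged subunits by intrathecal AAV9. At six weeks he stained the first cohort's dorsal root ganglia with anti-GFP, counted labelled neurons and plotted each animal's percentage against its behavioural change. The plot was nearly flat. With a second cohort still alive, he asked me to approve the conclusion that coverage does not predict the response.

That conclusion has to wait, because the percentages may be unreliable. Tagged GluCl delivered this way can be so scarce per neuron that antibody counts depend heavily on the chosen cutoff. Missed cells could then obscure a real relationship with behaviour.

Before culling the second cohort, he should order RNAscope reagents and rebuild the coverage measurement from mRNA. An eGFP probe recognises both tags unless recoding has spoiled the match. He should run it on fixed cryosections with a neuronal costain, confirm RNA integrity with a positive-control probe, and treat matched sections with a negative-control probe. At constant imaging settings, the negative sections' mean intensity plus two standard deviations sets the cutoff. Coverage is the share of neurons above it, from roughly 300 or more per animal. Cre-negative mice injected with the same vectors will show the leak.

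He can then redraw the plot, remembering that mRNA does not establish a working two-subunit channel. How much antibodies miss is unknown, so staining neighbouring sections would help him judge his first plot.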